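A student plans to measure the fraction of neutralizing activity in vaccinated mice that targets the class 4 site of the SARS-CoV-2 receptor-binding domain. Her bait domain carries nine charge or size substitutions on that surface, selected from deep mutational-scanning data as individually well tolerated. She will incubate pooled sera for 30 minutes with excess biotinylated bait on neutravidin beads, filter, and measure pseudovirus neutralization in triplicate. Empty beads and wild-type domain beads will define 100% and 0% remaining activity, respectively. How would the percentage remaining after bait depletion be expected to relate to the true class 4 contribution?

Depletion assumes that the bait still presents every epitope except the one removed. Mutational scanning tests substitutions singly, so nine together could destabilise the domain and leave other antibodies behind to be counted as class 4. However, these are tolerated surface changes on a disulfide-stabilised fold, away from the receptor-binding ridge that dominates neutralisation. Excess, multivalent bait also forgives modest losses of affinity or folded material. Serious inflation would require extensive misfolding or loss of a major neighbouring epitope, which is less likely than a working bait.

Conversely, some class 4 antibodies might tolerate the substitutions and be removed. Nine substantial changes across their footprint should make that a minor loss. Neutralisation directed outside the domain survives both bait and wild-type beads, so her normalisation removes it.

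The percentage remaining should therefore approximate the class 4 share of domain-directed neutralisation, which is also the share of the total if the vaccine contained only that domain. She should calculate it from titres as 100 × (bait − wild type)/(empty − wild type), and confirm that the bait binds class 1, 2 and 3 antibodies while losing class 4 binding.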